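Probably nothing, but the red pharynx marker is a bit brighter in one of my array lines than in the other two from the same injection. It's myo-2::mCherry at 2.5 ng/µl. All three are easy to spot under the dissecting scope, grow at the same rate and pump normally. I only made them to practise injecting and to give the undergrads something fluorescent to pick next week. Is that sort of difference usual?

Yes, that's entirely usual. Each line carries its own independently assembled array, with a different number and arrangement of marker copies, so brightness varies even from one injection mix. Your 2.5 ng/µl is a standard dose, and with normal growth and pumping there is nothing to fix.

For next week, start the students on whichever line is easiest to see and gives a good mix of red and non-red progeny. Put about five red L4s on each plate four days ahead at 20°C, and set up a few spares. Tell them that dark siblings and patchy pharynxes come from normal array loss, and keep the lines going by picking red animals rather than chunking.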